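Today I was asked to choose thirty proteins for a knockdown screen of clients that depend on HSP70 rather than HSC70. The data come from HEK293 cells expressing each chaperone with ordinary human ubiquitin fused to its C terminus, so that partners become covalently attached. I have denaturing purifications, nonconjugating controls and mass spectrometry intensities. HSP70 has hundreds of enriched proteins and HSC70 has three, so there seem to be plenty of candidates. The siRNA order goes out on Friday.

My shortlist depends on absence from the HSC70 list meaning something, and here it doesn't. Wild-type ubiquitin can erase essentially all HSC70 signal while sparing HSP70. Lysine 48 probably seeds chains that send the bait and its catch to the proteasome, although that mechanism is inferred. Subtracting these lists would label shared clients as HSP70-specific, and the screen would inherit the error.

The order has to wait. I'll rebuild both baits with K48R ubiquitin, each with a matched ΔGG control lacking the last two glycines, and add a ubiquitin-only control. Once blots show ladders for the active baits and none for ΔGG, I'll purify about twelve active and twelve ΔGG samples per bait.

After normalizing to recovered bait, I'll call enrichment over ΔGG at a 5% false discovery rate and discard ubiquitin-only hits. HSC70 should then have hundreds of partners or more, including HOP, HIP and HSP90. Only then will I choose thirty proteins, favoring those that repeatedly prefer HSP70 and disappear with a substrate-binding mutant.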